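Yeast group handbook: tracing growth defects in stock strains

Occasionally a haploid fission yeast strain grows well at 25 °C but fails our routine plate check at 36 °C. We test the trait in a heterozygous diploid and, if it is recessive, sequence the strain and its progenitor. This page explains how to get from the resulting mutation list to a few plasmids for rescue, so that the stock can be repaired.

1. Keep stops, frameshifts and canonical splice mutations on the list, even in genes whose deletions are labeled viable. That label describes standard growth conditions. A gene can be unnecessary there and vital at 36 °C, so a search confined to missense alleles of essential genes can discard the cause.
2. Examine nuclei, microtubules and actin at both temperatures. Favor newly mutated genes in or near the disrupted process, because function narrows the search whichever way heat acts. A featureless arrest is a weaker guide.
3. Select plasmids for both likely loss-of-function alleles and conserved substitutions in essential genes, since heat-labile proteins are also common. Begin with the closest phenotype matches and any independently recurring genes. Do not count on paralogs to compensate.
4. Require rescue by the normal allele and none by the mutant, which ties the defect to that change. Look for protein at 25 °C to see whether it is already missing.
5. Delete the gene in the progenitor at 25 °C, then plate at 25, 30 and 36 °C. A heat-sensitive deletion that the plasmid rescues shows that warmth creates the requirement.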